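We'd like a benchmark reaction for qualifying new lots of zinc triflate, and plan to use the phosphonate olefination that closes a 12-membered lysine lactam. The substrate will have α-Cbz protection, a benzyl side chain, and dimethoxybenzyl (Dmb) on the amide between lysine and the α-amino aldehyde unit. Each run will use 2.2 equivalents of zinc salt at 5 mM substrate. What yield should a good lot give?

Before choosing a pass mark, notice that your substrate carries a large folding auxiliary next door to its electrophile. Preorganizing a chain only pays if the reacting atoms remain accessible. When the auxiliary covers one of them, even excellent reagents may achieve nothing.

In your molecule, the Dmb-bearing nitrogen is directly on the aldehyde's α-carbon, where the group probably blocks the phosphonate's attack. Expect essentially no macrocycle from any lot. Your test couldn't distinguish good zinc triflate from bad, and you might reject sound bottles.

For a useful benchmark, make the isomer with Dmb on the lysine ε-nitrogen. Warm Nα-Cbz-lysine overnight at 40 °C in methanol with 2,4-dimethoxybenzaldehyde (1.3 equivalents), acetic acid and NaBH₃CN. Phosphonoacetylate the resulting secondary amine, then couple phenylalaninol, leaving the central amide as NH. Oxidize a fresh portion for each set of tests. This substrate closes in roughly 80% yield, and you should set the exact pass mark by running it with a lot that you already trust.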